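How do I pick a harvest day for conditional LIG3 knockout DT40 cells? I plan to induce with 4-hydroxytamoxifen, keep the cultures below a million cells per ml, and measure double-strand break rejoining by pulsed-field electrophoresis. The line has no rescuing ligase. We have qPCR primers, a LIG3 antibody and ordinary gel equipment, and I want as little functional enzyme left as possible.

Best answer: Your primers and antibody both tell you what is there, whereas your question concerns what works. Signs of presence can outlast function, because function has more requirements. Liver fluke testing has a related gap between readout and claim: drugged flukes stop moving and get counted as dead, though viability stains show many are alive.

Your equivalent would be counting a band as active ligase. You would overestimate what remains and keep waiting, right into the apoptosis that starts around day 4. Ligation can be almost gone by days 2 to 3 with the band still visible. This is unexplained and experience elsewhere is mixed, so run a pilot and let activity set the date.

Sample induced and control cultures daily to day 5, plus day 3.5, scoring apoptosis too. Freeze and thaw three times in hypotonic buffer, extract with 500 mM KCl, clarify and dialyse. Test 0.5 to 2 µg on 50 ng of cohesive-ended plasmid for an hour at 25°C, with 10 mM MgCl2 and 1 mM ATP. You needn't immunoprecipitate, since LIG3 dominates this reaction despite the cellular roles of LIG1 and LIG4. Harvest when joining is lowest and apoptosis hasn't risen, usually days 3 and 3.5, whatever the blot shows.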